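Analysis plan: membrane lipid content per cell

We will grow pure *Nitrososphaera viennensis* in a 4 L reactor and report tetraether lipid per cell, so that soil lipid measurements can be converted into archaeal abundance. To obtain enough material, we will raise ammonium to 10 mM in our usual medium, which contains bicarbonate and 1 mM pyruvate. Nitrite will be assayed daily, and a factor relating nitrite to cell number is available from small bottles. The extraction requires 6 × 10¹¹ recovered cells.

Lipid per cell depends on the cell number, so we will revise the medium and count the harvest directly.

Although this organism fixes CO2, it uses up pyruvate in scavenging the peroxide it produces. Demand therefore grows with the ammonia oxidized. When pyruvate runs short, division can stop while nitrite keeps accumulating. If the bottle factor then predicted twice the true cell number, we would report half the true lipid per cell and double every soil abundance derived from it.

1. We will supply at least 1 mol of pyruvate per 2 mol of ammonium, including any later additions. For 10 mM ammonium, this means 5 mM pyruvate. This is the most important change.
2. We will sparge with air containing 0.5% CO2, hold the pH at 7.5 and check for bacteria, which extra pyruvate encourages.
3. During early growth, we will calculate yield as the increase in cells divided by the increase in nitrite, expecting roughly 3–3.5 × 10⁷ cells/mL per mM.
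4. We will keep measuring cells until harvest, using fluorometric readings of extracted DNA calibrated against qPCR.
5. If cells level off while nitrite climbs, we will check the additions, restore the ratio and confirm renewed growth by counting.
6. We will calculate harvest volume as cells required ÷ (measured density × fraction recovered). At 3 × 10⁸ cells/mL and an assumed recovery of 70%, we would need about 2.9 L. If an undersupplied culture must be harvested before counting, we will use its last measured density.
7. We will divide the extracted lipid by the cells entering extraction, measured on an aliquot of the resuspended pellet.

The ratio is a working recipe with limited support, and the true minimum is unknown. We will check its adequacy by plotting cells against nitrite and confirming that the line stays straight through harvest.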